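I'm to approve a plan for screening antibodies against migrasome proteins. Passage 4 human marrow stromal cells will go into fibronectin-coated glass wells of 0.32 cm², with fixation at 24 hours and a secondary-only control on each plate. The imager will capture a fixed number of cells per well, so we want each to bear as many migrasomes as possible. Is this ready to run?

Stray binding by the secondary antibody is the obvious fear, and the control covers it. I'm less comfortable with a standard condition that was adopted to drive a behaviour, when all we need is its by-product. If the by-product also turns up without that behaviour, the standard may be shortchanging us.

Fibronectin is there to make cells crawl, but stromal cells also leave migrasomes when an edge recedes and the cell stays put. We'd have fewer objects per well than we could, and might discard a usable antibody for want of examples.

I'll hold the plan for one change. Poly-L-lysine gives more migrasomes per cell at this time point, probably because fibres stay better attached. For 5 µg/cm², I need 50 µL per well at 32 µg/mL. Since the support for that ranking is narrow, I'll first compare it with equally dense fibronectin, counting over 50 cells each in three independent runs, and switch if the medians consistently favour it.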